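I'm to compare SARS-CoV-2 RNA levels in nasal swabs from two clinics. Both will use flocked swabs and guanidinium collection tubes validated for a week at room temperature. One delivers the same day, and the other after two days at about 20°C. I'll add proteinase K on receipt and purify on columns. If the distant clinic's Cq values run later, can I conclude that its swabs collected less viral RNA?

Unequal waits make me pause, since an unfinished reaction runs further in older samples. The protein partners SpyCatcher and SpyTag can apparently keep coupling in storage even after boiling. With swabs, the concern is RNA loss, probably to nasal RNases, and prefilling tubes with protease is meant to prevent it.

But that loss requires working RNases. These swabs go straight into a strong denaturant, and two days is well inside its validated range. Transit shouldn't explain the gap.

I'll add the enzyme on receipt as usual and read a consistent difference as less viral RNA on those swabs at collection.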